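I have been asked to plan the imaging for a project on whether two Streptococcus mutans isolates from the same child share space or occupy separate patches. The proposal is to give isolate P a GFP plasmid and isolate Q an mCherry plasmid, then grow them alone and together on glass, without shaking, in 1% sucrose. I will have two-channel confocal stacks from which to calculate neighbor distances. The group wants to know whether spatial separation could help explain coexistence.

My distances will describe whatever strains I put in the dish, so I need those strains to represent P and Q. In static sucrose culture, a clinical isolate can make a lawn with a GFP construct yet aggregate with an mCherry construct. If Q did that, I could write a whole account of coexistence around islands that I had introduced by labeling it.

The essential comparison is therefore each transformant against its own unlabeled parent, before any mixing.

1. I will grow them side by side in antibiotic-free biofilm medium, in three independent cultures. If the main experiment includes selection, I will also grow the labeled strains with it.

2. I will make sure the labeled cells still fluoresce. A culture that has shed its plasmid could look reassuringly normal.

3. I will image at least five sites per sample in brightfield, which shows parent and transformant on equal terms. A strain passes if it matches within replicate variation. Clumps alone are no reason to reject it, since its parent may clump too.

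4. If a strain consistently differs, I will try the other reporter and repeat the comparison. GFP has to pass like anything else. If both colors fail, I will test a fresh transformant or another vector or marker. A failure will not tell me whether the protein, plasmid, marker, selection or a mutation is to blame.

5. I will assign colors among the passing strains and mix them 1:1, at the same total inoculum as the single-strain dishes. Each partner will be compared with the identically labeled strain grown alone.

Should I build both colors of both isolates now? That costs two extra strains and is not shown to be better. If I do end up with four passing strains, I will also run the swapped mixture, since a label that is harmless alone might matter in company.

I will book the first microscope session for the parent comparisons.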